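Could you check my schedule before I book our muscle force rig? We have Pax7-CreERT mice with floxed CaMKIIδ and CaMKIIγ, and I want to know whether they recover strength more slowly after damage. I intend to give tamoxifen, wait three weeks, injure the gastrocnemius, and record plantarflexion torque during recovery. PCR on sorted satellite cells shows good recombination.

Record your main torque outcome after a second injury. CaMKII can linger in resting satellite cells for at least three months after recombination, so your schedule could make the kinase look dispensable. Injure every genotype once and allow eight weeks of repair, during which cell division should dilute the protein. Blot myoblasts from the repaired muscles of a separate cohort against controls. When loss is confirmed, record baseline torque, reinjure the same muscle, and follow recovery. The evidence for persistence is preliminary, but you can check it by blotting freshly sorted cells from uninjured, tamoxifen-treated mice.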